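Seeing that a structure is there tells you little about whether it works, because function makes further demands. In ageing mutant flies, for example, nerve branches on flight muscles can hold their length or grow while losing synaptic proteins. Anyone scoring length alone would call these declining nerves healthy.

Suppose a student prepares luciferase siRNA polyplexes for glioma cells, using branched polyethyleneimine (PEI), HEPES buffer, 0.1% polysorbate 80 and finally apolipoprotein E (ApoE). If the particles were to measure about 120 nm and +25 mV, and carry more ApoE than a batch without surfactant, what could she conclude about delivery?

All her evidence describes structure, which can outlast function and so give too hopeful a picture.

| Role | Fly | Polyplex |
|---|---|---|
| Looks normal | Nerve membrane | Size and charge |
| Looks improved | Branch length | ApoE binding |
| Goes unexamined | Synapses | Cell entry |

She could conclude only that coated particles form in buffer. Calling them better carriers risks promoting an inactive formulation.

The particular fact to learn is that a polysorbate precoat, useful on solid nanoparticles, can leave polyplexes entering cells no better than naked siRNA. The mechanism is unsettled.

She should skip the precoat, incubate the polyplexes with 12.5 µg/mL ApoE for one hour, and measure uptake and luciferase knockdown against uncoated controls. She can expect around 15% more uptake with PEI, possibly without detectable silencing, or around 70% more with a strongly hydrophobic nylon-3 polymer.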